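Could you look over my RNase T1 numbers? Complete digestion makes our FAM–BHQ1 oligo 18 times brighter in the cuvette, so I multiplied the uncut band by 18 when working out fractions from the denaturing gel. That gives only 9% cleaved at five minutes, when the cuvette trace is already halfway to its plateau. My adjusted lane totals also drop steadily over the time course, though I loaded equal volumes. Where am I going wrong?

The mistake is applying the factor of 18 to the gel. It describes quenching in your cuvette buffer, whereas BHQ1 can lose most of its quenching on a denaturing gel, probably because it is chemically altered during the run. You are therefore overcounting substrate, which lowers the apparent fraction cleaved and makes the totals fall as that substrate disappears.

Your numbers fit this well. A corrected value of 9% implies a raw product-to-uncut ratio of about 1.8, or 64% cleaved without correction. A gel factor of about 1.8 is plausible and would give 50%, matching the cuvette. Measure that factor independently before using it, though, or you will have forced the two methods to agree.

- Load equal amounts of uncut and completely digested oligo in the same loading buffer, ideally at two or three loadings to check linearity.
- Subtract background and divide the summed product signal by the uncut signal. This is your gel factor, f.
- Calculate fraction cleaved as P/(P + fU), where P includes all fluorescent product bands and U is the uncut band.
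- Check that P + fU stays roughly constant across the time course.

You can also estimate f from the scan you already have. Plot raw P against raw U for every time point. With equal loading, they should fall on a straight line with a slope of −f.

If the totals still drop, check whether a short FAM product has run off or diffused out, and try a shorter run with immediate scanning. If totals are steady but the gel runs ahead of the cuvette, T1 may still be cutting after sampling. It needs no metal and tolerates urea, so stop aliquots by phenol extraction. Also make sure that both reactions use the same temperature, buffer and concentrations.

For the comparison, convert the cuvette trace to fraction cleaved by subtracting the starting signal and dividing by the full rise on complete digestion.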